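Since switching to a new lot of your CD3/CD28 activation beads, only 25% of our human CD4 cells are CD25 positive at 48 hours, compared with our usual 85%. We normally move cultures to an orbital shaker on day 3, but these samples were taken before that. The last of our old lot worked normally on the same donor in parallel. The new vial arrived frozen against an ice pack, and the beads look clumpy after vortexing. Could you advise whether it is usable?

Please don't use this vial. Freezing can irreversibly aggregate the beads and damage their antibody coating, which fits both the clumping and the poor activation. Your parallel control points to the vial, and the shaker played no part because you sampled beforehand.

1. Request a replacement, quoting the lot and order numbers and your 25% versus 85% result. Attach any photographs, and keep the vial in case it is needed.
2. Store the replacement at 2 to 8 °C, and check CD25 at 48 hours in a small test culture. If that also fails, ask for a different lot.
3. Restart affected experiments with fresh cells, since adding more beads or sonicating won't reliably rescue activation.

Meanwhile, plate-bound anti-CD3 (1 to 5 µg/mL) with soluble anti-CD28 (1 to 2 µg/mL) is a good substitute.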